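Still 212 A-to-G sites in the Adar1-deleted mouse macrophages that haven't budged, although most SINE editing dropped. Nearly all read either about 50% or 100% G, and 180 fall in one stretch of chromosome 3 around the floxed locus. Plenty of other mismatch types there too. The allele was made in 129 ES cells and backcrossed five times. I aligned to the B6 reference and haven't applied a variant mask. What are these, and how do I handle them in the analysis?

These are almost certainly inherited differences between 129 and B6. Adar is on chromosome 3, so selecting for the floxed allele also retains the surrounding 129 DNA, often tens of megabases after five backcrosses. Heterozygous variants read about 50% G and homozygous ones 100%, and the other mismatch types are what you'd expect from strain SNPs.

The quickest check is to intersect all your mismatches with the Mouse Genomes Project variants for the 129 substrain closest to your ES cells, or all available 129 strains if you're unsure. Make sure the genome builds match. For direct confirmation, Sanger sequence five to ten sites from the same animals' genomic DNA, where a SNP will show the G too.

Then mask those SNPs genome-wide in every sample, along with positions within about five bases of known indels, and rerun the editing calls and any SINE editing index. Define the 129 interval from the variants in each mouse, since the boundaries can differ. I'd keep unmasked sites inside it but flag them, and show that your conclusions hold with the whole interval excluded. If dense variants are hurting alignment, realign to an N-masked reference.

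Look separately at the 32 sites outside that stretch. Some will probably be other 129 segments or variants brought in with the Cre line. Any that are A in genomic DNA and map uniquely could be real editing, either by ADAR2 or by ADAR1 in cells that escaped deletion. Unchanged levels favour ADAR2. Don't filter solely on 50% or 100% G, because some real sites are edited that heavily.

The same interval can also affect your expression results. If the controls carry wild-type B6 Adar, nearby genes may differ because of their 129 origin, so flag those hits. For the next cohort, use Cre-negative floxed littermates, which largely share the segment, and save a piece of tissue from each mouse for DNA.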